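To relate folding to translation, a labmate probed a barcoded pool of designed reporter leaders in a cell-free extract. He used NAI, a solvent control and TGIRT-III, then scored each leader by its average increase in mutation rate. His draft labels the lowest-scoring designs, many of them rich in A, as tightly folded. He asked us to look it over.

These scores arise in two steps: NAI modifies flexible nucleotides, and the enzyme turns some adducts into mutations. With TGIRT-III, the combined yield can be lowest at adenine, although adenine is prominent in other SHAPE protocols. His A-rich designs may therefore be open. Which step is responsible is unsettled, and the evidence comes from one protocol. He should compare background-subtracted rates for each base at known accessible, unpaired positions and rescore the leaders without adenines. No design should be labeled folded on the strength of quiet adenines alone.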